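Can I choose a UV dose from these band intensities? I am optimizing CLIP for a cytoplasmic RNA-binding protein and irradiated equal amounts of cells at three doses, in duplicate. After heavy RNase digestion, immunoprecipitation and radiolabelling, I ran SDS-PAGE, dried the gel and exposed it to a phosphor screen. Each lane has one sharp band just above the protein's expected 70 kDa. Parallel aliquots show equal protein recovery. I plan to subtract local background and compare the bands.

Yes, that comparison is appropriate.

The time to worry about retained free RNA is when you image a nitrocellulose transfer. Depending on supplier and product, the membrane can keep non-crosslinked RNA amounting to roughly a tenth of the signal, occasionally a fifth or more. Even a product with little contaminating RNA of its own can do this, although eCLIP enrichment profiles are generally little affected.

You imaged the dried gel itself, so there was no membrane to retain anything. The short free fragments left by heavy digestion run far ahead of a 70 kDa protein, and comparing membrane products would tell you nothing about these bands.

Go ahead as planned. Confirm that the scan is unsaturated, draw the same size of box around each band, and subtract a nearby background box from the same lane. Average the duplicates and plot signal against dose, showing the individual values too. Since protein recovery was equal, you can compare the values directly. Choose the lowest dose that gives close to the maximum signal.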